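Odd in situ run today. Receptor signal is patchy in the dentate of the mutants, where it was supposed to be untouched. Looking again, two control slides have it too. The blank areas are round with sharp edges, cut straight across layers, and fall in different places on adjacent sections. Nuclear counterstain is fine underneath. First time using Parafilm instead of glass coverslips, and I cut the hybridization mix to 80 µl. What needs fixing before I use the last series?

This looks like air bubbles trapped under the Parafilm, helped by the smaller volume. Round, sharp blanks that ignore anatomy, move between sections and appear in controls mean the probe never reached those spots. The tissue is intact, and the patches say nothing about deletion in the dentate.

I'll go back to glass coverslips and my previous volume, or about 150 to 200 µl for a full slide. I'll warm the mix, spin it briefly and pipette without expelling the last drop. After draining each slide without letting the sections dry, I'll lower the coverslip slowly from one edge and inspect it under angled light. If a bubble sits over tissue, I'll float the coverslip off and reapply, since pressing can damage the sections.

The slides need to lie level in a sealed chamber, humidified with the same formamide and salt concentrations as the mix. Parafilm can soften and buckle at hybridization temperature, which is another reason to drop it.

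Before committing the last series, I'll run one or two spare sections through the whole protocol. If the holes persist, I'll check for bubbles during the antibody and detection steps, and try hybridization chambers with a fixed depth. Today's slides are still useful for a qualitative look outside the blanks, but I'll leave affected regions out of the quantification.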